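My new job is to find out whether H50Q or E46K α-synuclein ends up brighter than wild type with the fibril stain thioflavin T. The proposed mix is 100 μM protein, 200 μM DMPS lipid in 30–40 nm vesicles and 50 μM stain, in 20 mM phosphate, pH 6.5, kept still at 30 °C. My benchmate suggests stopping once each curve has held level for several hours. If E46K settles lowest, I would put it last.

I can't use a level stretch as my stopping rule, because E46K passes through false plateaus in this very mixture. At 100 hours it sits below wild type, while H50Q is already about 30 times above. By 400 hours E46K gives around 50 times the wild-type signal or more. Even stopping at 200 hours would cost me about nine-tenths of its signal.

I'll seal triplicates with and without vesicles and read them every 20 minutes for 400 hours, noting the order at 40, 100, 200 and 400. E46K is my built-in late control. I need to check headroom beforehand so that a saturated detector doesn't fake another plateau. Afterward I'll check volumes, protein integrity and fibrils, then confirm with a second preparation. Any statement about amounts will need a soluble-protein measurement.

My benchmate asks, "Will waiting that long definitely get you the final answer?"

No. It captures the E46K surge under these conditions, but it doesn't prove the reaction has finished. I'll run the full 400 hours and put the time beside every ranking.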